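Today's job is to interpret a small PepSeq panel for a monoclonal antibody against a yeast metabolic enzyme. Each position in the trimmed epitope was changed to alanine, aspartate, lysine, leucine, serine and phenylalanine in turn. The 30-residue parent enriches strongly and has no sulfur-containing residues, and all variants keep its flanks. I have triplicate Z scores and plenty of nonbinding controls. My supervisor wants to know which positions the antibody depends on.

Before I read losses as evidence about positions, I should ask whether any variant is likely to score low for a separate reason. In this assay, that concern arises when a substitution introduces a lone cysteine, which tends to reduce enrichment wherever it sits, despite the apparent promise of dimer formation. Altered flanks can also push a score well up or down.

Neither applies here. None of the six replacements is cysteine, the parent has none, and the epitope sits in identical surroundings throughout. There is no penalty to estimate and no class of variants to set aside, so the ordinary reading will do.

I will average the three replicates for each variant and compare the result with the parent and the nonbinding controls. All six replacements will count equally. Where most of them reduce the signal to background, I will call the position critical. Where only one or two do, I will report those particular changes as poorly tolerated. The result will be a table of positions and replacements, labelled as enrichment because I have not measured affinity.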